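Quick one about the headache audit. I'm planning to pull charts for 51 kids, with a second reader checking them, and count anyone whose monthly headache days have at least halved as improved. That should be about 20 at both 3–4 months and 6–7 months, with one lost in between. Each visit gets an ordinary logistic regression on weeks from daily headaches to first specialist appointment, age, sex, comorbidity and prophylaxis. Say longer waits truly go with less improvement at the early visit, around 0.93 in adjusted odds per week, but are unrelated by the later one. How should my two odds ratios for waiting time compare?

An odds ratio of 0.93 per week is a log odds slope of about −0.073, which compounds to 0.75 over four weeks and 0.48 over ten. No association at the later visit means a true ratio of 1. Having about 20 improvers at both visits is compatible with this, because the children who make up those 20 can change. Some long waiters may catch up while some early responders relapse.

One concern is fitting five predictors to about 20 improvements. Ordinary logistic regression tends to exaggerate slopes in samples this small. However, a rough inflation of 10–20% would only move 0.93 to about 0.92, and it would leave a null effect centred near 1. Sparse comorbidity or prophylaxis categories could destabilise the fit, in which case Firth regression would help. Losing one child should matter little unless that child had an extreme wait.

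Precision is the larger concern, and it depends on how widely the waits vary. With these numbers, the standard error of the slope is roughly 0.3 divided by the standard deviation of waiting time, and somewhat more after adjustment. A standard deviation of ten weeks gives approximate 95% intervals of 0.87–0.99 early and 0.94–1.07 later. With only four weeks of spread, both intervals would probably include 1, and chance could reverse the order of the estimates.

The early odds ratio should therefore be the lower one, around 0.92–0.93 per week, with the later one near 1.00. The early result may or may not reach significance, and the intervals will probably overlap. Significance at only one visit would not itself show that the association faded. That claim needs a waiting time by visit interaction in a model accounting for repeated observations of the same children.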